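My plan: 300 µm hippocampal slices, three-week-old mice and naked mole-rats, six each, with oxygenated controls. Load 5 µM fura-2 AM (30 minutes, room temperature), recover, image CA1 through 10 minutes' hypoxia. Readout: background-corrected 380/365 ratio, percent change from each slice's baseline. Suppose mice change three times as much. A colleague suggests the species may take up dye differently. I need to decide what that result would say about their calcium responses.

Let's give one species twice as much dye. Both wavelengths double, so the ratio is unchanged. Uptake would matter optically if weak signals were dominated by background, but we are subtracting that. The correction should track each wavelength over time, because hypoxia raises NADH fluorescence. With cells clearly above background, a residual error of roughly 10 or 20% of the response cannot produce a threefold gap.

Could extra dye buffer away the mole-rat response? We might have roughly 20 to 100 µM inside the cells, enough to blunt a brief transient. But we are watching for ten minutes, while calcium clearance normally takes seconds, and the bath continually supplies millimolar calcium. Over that time, the dye mostly delays the rise, and the level depends chiefly on entry versus removal. We would need much heavier mole-rat loading and a tightly limited calcium influx to explain the result. Comparing baseline 365 nm brightness with response size would expose that unlikely combination.

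What about saturation? Fura-2 has a dissociation constant of roughly 0.2 µM, against resting calcium of perhaps 0.05 to 0.1 µM, and flattens out above about 1 µM. That would compress the larger mouse response, tending to understate the difference.

We can therefore read the result, given stable oxygenated controls, as a substantially smaller hypoxic calcium rise in mole-rat CA1 under these conditions. Different dye uptake is an unlikely explanation. We should report a threefold difference in ratio change, since converting it to a fold difference in calcium requires calibration.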